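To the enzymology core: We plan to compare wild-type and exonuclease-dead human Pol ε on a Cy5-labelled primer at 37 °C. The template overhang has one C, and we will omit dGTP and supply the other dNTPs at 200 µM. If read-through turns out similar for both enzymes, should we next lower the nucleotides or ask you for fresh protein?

Your whole comparison rests on one kind of mistake. An editing activity shows only on mistakes it catches, so one that slips past makes working and disabled enzymes look alike.

Yours may be such a case. Wild-type Pol ε can cross C about as readily as exonuclease-dead enzyme, mainly by inserting A, which possibly escapes proofreading. You could end up discarding good protein. Labs differ on this, so check it with your enzymes.

Lowering dNTPs is unlikely to help: 80 µM doesn't clearly separate the pair at C, and physiological levels can erase the difference at every base. Change the template instead. Order versions with a single A, G or T, and omit dTTP, dCTP or dATP respectively. Keep the others at 200 µM, match polymerase activities and use a several-hundredfold excess of DNA. Run these beside your C template, and look for wild-type bypass to fall below the mutant's.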